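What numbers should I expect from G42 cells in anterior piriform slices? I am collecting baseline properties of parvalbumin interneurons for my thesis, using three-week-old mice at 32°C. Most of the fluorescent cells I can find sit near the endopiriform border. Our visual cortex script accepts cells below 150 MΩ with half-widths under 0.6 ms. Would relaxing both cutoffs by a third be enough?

No, those cutoffs would discard most healthy cells. The sparse, deep labeling is a clue that G42 picks out another kind of neuron here. Expect about 450 MΩ, half-widths near 1 ms and peak rates around 70 Hz, with interspike intervals lengthening roughly fourfold during a train. These are provisional juvenile values with wide scatter, so check them in your own pilot.

Judge quality by seal, access and stability. Use 5–10 pA increments for passive measurements and about 10 pA near threshold, because 10 pA already produces around 4.5 mV. Patch some green neocortical neurons in the same slice as well. If they fire fast, your preparation is probably fine.

For your thesis baseline, switch to PV-Cre, in which nearly all labeled piriform cells contain parvalbumin. Expect those to be near 75 MΩ with 0.4 ms spikes. To verify the distinction, compare the lines' density and depth, z-score their electrical properties and apply Ward clustering. Report a separate G42 cluster as its own population, and stain before calling it parvalbumin-positive.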